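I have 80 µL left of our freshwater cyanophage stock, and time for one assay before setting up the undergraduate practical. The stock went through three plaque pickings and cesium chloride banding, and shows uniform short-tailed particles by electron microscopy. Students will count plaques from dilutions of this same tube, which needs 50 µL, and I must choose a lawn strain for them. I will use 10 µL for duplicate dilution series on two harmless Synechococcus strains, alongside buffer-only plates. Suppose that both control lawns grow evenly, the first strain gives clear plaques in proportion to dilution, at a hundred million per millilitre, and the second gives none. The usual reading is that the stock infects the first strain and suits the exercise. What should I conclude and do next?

Start with whether the tube can support the class. Using 10 µL leaves 70 µL, which covers the practical with 20 µL spare. At a hundred million plaque-forming units per millilitre, the students' 50 µL contains five million, enough in principle for tens of thousands of countable plates. Plating 100 µL of a hundred-thousandfold dilution should give about a hundred plaques.

Next, could something other than infection produce the clearing? Leftover cesium chloride or a bacteriocin might inhibit a lawn near the concentrated end, but the effect would fade with dilution instead of resolving into proportionally fewer discrete plaques. Killing by sheer numbers of adsorbed particles fails for the same reason, since an isolated plaque requires repeated multiplication. If two particles had to cooperate, counts would fall roughly a hundredfold per tenfold dilution, which they do not. The even buffer-only lawns argue against spontaneous lysis or contaminated medium.

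Might a minor second phage be making the plaques? Microscopy alone could miss one, but three plaque pickings followed by banding make that unlikely. It would also leave the exercise intact, because students will count whatever forms plaques from this same tube on this same strain, which is precisely what you measured.

The blank second strain could reflect a missing receptor or an internal defence, and narrow host ranges are common among short-tailed cyanophages. Its control lawn grew, so poor growth is not the explanation. You can say that it gives no detectable plaques under these conditions, and the mechanism has no bearing on your choice. Finally, purified tailed phages generally keep well in the cold over short periods, and even a tenfold loss would just move the countable plates by one step in the dilution series.

The usual reading holds, and I am very confident in it. Your stock infects the first strain and has ample titre, so set up the practical on that lawn with no further assay.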